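Enzymatic tagging is meant to reveal which stretches of DNA are accessible. Its usual temperature, 37 °C, suits unfixed nuclei, but fixed nuclei show promoters better at 55 °C, possibly because crosslinks shield them from heat. A default chosen for normal material can thus hide capacity that altered material retains.

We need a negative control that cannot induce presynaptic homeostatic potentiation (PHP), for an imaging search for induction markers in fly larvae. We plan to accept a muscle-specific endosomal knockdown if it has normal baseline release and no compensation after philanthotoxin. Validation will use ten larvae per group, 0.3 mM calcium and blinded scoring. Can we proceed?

The knockdown is our altered material, and low calcium our default. If the line induces PHP but cannot express it there, true induction markers would appear in our negative control, and we would discard them.

Meeting both criteria does not establish failed induction, because such lines can recover PHP at physiological calcium. Finding a better setting is enough for tagging, but we must also identify the stage affected.

1. Voltage-clamp both knockdown and control at 1.5 mM, with and without toxin, keeping magnesium fixed.
2. Incubate further larvae with toxin at 0.3 mM, then record immediately at 1.5 mM.
3. Reject the line if it compensates after the switch. If it fails throughout, list it as PHP-deficient, with the stage unresolved.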